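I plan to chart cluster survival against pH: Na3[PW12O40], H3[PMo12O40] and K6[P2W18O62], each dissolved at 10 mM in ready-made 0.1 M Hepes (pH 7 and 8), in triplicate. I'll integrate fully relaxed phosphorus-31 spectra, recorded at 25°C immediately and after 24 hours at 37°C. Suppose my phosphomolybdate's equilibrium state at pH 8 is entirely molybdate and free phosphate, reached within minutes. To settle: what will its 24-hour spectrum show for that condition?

Your phosphomolybdate will reach that equilibrium only if its surroundings stay near pH 8, so consider what it meets on dissolving. Hepes has a pKa near 7.5, which means your 0.1 M buffer offers about 75 mM of free base. In the first seconds, the cluster's three acidic protons consume 30 mM of that. The cage then starts to hydrolyse, releasing more. Complete conversion of H3[PMo12O40] to twelve molybdates and one hydrogen phosphate releases 26 protons in all, or 260 mM at your concentration. That is about three and a half times what the buffer can absorb.

Within minutes, the remaining base is gone and the fragments find themselves in acid, at roughly pH 3–5. There, molybdate condenses and binds phosphate, so breakdown stalls at intermediate clusters. Even your immediate spectrum will probably see this acidified mixture, and 24 hours at 37°C only lets it equilibrate at the wrong pH. Fully relaxed integration will faithfully measure a sample that is no longer at pH 8.

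I would therefore expect the 24-hour spectrum to show several phosphorus signals instead of a lone free-phosphate peak. Much of the phosphorus should remain bound, probably in lacunary PMo11 or PMo9 species and P2Mo5-type clusters, alongside some free phosphate and little or no intact PMo12. The proportions will depend on the final pH, and none of those peaks would demonstrate survival at pH 8.

To get the condition you want, titrate with NaOH after dissolution until the pH holds at 8, allowing roughly 26 equivalents, then make up to volume. Alternatively, lower the cluster to about 0.5 mM and make a small pH correction. Measure the pH at both time points, including in the tungstate samples, which also release acid as they hydrolyse. With pH 8 actually maintained, your phosphomolybdate should give a single free-phosphate resonance.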